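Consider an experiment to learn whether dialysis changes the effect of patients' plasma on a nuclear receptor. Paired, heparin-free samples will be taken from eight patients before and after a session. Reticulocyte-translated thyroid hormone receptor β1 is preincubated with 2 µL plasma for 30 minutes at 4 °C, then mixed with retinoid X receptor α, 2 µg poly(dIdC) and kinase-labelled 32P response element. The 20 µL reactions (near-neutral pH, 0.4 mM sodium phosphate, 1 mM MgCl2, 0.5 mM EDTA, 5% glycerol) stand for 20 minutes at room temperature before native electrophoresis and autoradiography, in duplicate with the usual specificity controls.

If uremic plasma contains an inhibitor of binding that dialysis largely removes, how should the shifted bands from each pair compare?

The film records 32P travelling with the receptor complex, so we can lose a band by losing binding, label or probe.

Plasma alkaline phosphatase can remove a kinase-added end label, and dialysis lowers phosphate, which inhibits that enzyme. With no binding inhibitor at all, could we then see weaker bands after dialysis? Plasma is diluted tenfold, so it contributes roughly 0.2 mM phosphate before and 0.1 mM after. Our buffer already supplies 0.4 mM, keeping the enzyme strongly inhibited in both, and neutral pH and 20 minutes at room temperature limit it further. Differential label loss should be small.

Plasma nucleases could also work with the available magnesium, but 2 µg of poly(dIdC) greatly outweighs the probe as a substrate. Degradation would have to be substantial and unequal within pairs to mislead us, which is unlikely and would show as smearing or lost total lane signal.

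So we expect a weaker TRβ1–RXRα shifted band before dialysis and a stronger one afterwards, at the same position, recovering towards the level seen without inhibitor. Free probe should fall correspondingly, though perhaps imperceptibly if it is in large excess. Without a dialysable inhibitor, each pair should look much the same.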